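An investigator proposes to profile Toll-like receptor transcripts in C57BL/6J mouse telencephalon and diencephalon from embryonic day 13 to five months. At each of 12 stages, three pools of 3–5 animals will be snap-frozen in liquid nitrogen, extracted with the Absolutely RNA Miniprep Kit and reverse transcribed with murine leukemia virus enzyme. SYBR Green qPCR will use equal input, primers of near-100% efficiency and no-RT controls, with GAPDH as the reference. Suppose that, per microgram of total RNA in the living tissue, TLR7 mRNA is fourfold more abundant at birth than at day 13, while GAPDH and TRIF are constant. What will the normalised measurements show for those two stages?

With primers of near-100% efficiency, the product doubles in each cycle, so a fourfold increase in starting template brings the threshold cycle (Ct) forward by two cycles. Equal amounts of RNA are used at both stages, and GAPDH is constant per microgram, so its Ct should be the same at day 13 and at birth. It is therefore a valid reference for this comparison and will correct small differences in loading and reverse transcription. The no-RT controls will reveal any contribution from genomic DNA.

The measurements reflect the living tissue only if the RNA survives collection, so it is fair to ask whether degradation could create or conceal the difference. To do so, it would have to be substantially worse at one stage and also affect TLR7 much more than GAPDH, since losses shared by target and reference cancel on normalisation. Nothing in this procedure suggests that. Embryonic and newborn brains are quick to dissect and relatively low in ribonuclease, snap-freezing halts decay, and the kit's guanidine-based lysis buffer inactivates ribonucleases during extraction. Both stages are handled in the same way, and the short amplicons used in qPCR tolerate modest fragmentation. Any residual degradation might add a little scatter among the three pools, but it will not plausibly produce or erase a two-cycle shift.

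For TLR7, ΔCt (target minus GAPDH) will thus be about two cycles lower at birth. Taking day 13 as the calibrator, ΔΔCt is about −2, and relative expression, calculated as 2 raised to the power −ΔΔCt, is about 4. For TRIF, neither target nor reference changes, so ΔΔCt is about zero and relative expression is about 1.

The normalised measurements will show TLR7 mRNA roughly fourfold higher at birth than at embryonic day 13, with TRIF unchanged, within ordinary variation between pools.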